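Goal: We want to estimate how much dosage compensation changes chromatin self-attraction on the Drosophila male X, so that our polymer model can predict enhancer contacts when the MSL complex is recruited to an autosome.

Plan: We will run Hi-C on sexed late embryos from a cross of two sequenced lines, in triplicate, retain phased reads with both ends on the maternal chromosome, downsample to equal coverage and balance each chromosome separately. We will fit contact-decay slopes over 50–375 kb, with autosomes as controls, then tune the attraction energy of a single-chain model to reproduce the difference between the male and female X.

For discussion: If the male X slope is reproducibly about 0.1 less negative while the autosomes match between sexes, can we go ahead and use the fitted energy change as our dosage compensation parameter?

A reproducible slope difference confined to the X would be hard to blame on processing. Equal coverage removes depth as an explanation, separate balancing avoids scaling the single male X against diploid chromosomes, and matching autosomes argue against a general difference in staging or library quality. Using the maternal chromosome also means we compare the same X sequence in both sexes.

Our single-chain fit, though, treats the two X chromosomes as the same isolated polymer, differing only in compensation. In flies, homologues pair in somatic cells, so by late embryogenesis the female X spends much of its time alongside a partner that the male X lacks. Phasing removes contacts between the homologues from our data, but it cannot undo what the paternal chromosome does to the shape of the maternal one. A partner could stiffen the chain, exclude volume or compete for contacts, plausibly within our 50–375 kb window. The autosomes cannot reveal this, because they have partners in both sexes.

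We could therefore get a shallower male slope from the absence of pairing, from MSL activity or from both. We cannot tell the size or even be sure of the direction of the pairing contribution. With one adjustable energy and one slope difference to match, the model will probably fit well whatever the cause. The error would surface in our intended application, since an autosome that recruits MSL still has its homologue. Adding a second chain would not settle it either, as we would have two unknown energies and still only one measured difference.

So we should not yet adopt the fitted change as our compensation parameter, and we can be confident that this design alone cannot isolate it. We should instead fit the difference between males lacking MSL2 and their control brothers, using the same pipeline, so that the X is unpaired on both sides. Such males generally die as larvae, so late embryos should be obtainable. We should match their stages closely and confirm that H4K16 acetylation has lost its enrichment on the X. If the slope steepens, that change gives us a defensible starting parameter for the autosome. If it stays put, the sex difference probably says little about attraction driven by MSL.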